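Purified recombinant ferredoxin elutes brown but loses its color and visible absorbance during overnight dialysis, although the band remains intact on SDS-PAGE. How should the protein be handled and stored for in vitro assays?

The protein is most likely losing its iron-sulfur cluster, leaving colorless apoprotein that looks the same on SDS-PAGE. Oxygen is the main suspect, followed by chelators or low pH. Replace overnight dialysis with rapid desalting and freeze the protein the day it is purified.

1. Work cold in degassed buffer. Many [2Fe-2S] ferredoxins tolerate air, but sensitive ones, especially [4Fe-4S] proteins, need a glovebox and buffers equilibrated in it overnight.
2. Start with 50 mM Tris or HEPES at pH 7.5 to 8.0, 150 mM NaCl and 10% glycerol. Omit EDTA. Add 1 to 2 mM DTT only for anaerobic work, since it can generate peroxide with air and trace iron.
3. Desalt immediately on a PD-10 or spin column, particularly after nickel purification, because prolonged exposure to concentrated imidazole can destabilize clusters.
4. Concentrate to at least 100 µM and flash freeze single-use aliquots. Store at minus 80°C, or in liquid nitrogen if very oxygen sensitive.
5. Record a spectrum at elution and after thawing. Follow the ratio of visible absorbance to A280, using about 415 to 420 nm for [2Fe-2S] or 390 nm for [4Fe-4S], and base assay concentrations on holoprotein. Compare oxidized samples, since reduction also fades the color.

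To identify the cause, hold desalted aliquots overnight with and without air, alongside one left in elution buffer. If only the anaerobic sample stays brown, run the assays anaerobically too. If both desalted samples survive, suspect imidazole or the old dialysis buffer.

The bleached prep can often be rescued. Under anaerobic conditions, incubate about 50 µM protein with 5 mM DTT for 30 to 60 minutes, then slowly add ferrous ammonium sulfate and sodium sulfide, each at about twice the expected iron content. Leave for 2 to 4 hours, spin, desalt, and check the spectrum and activity. If recovery is poor, make a fresh prep.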